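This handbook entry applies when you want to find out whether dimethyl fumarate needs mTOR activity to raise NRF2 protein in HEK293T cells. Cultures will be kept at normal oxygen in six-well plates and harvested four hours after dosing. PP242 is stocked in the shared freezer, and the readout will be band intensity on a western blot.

A quick PP242 experiment can make mTOR look essential when other treatments would not support that. In these cells, PP242 prevents drug-induced NRF2 accumulation, but Torin1, rapamycin, and serum and amino acid deprivation do not. Findings vary between labs, so verify the pattern in your cultures.

1. Run all four treatments and vehicle, each with and without dimethyl fumarate. Start with 250 nM Torin1 and 20–100 nM rapamycin. Never omit Torin1, which shares PP242's active-site mechanism, since rapamycin and starvation can inhibit incompletely.
2. Probe phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473. Their loss confirms mTOR inhibition, without showing what changed NRF2.
3. Subtract unstimulated from stimulated NRF2, normalized to loading, in independent repeats. This separates induction from baseline.
4. Titrate until Torin1 suppresses every marker at least as strongly as PP242, then go severalfold beyond band disappearance. PP242 might simply inhibit mTORC1 more completely.

If only PP242 blocks induction, report a probable off-target effect. If neither does despite near-complete marker loss, report no detectable requirement. If both do, obtain genetic confirmation before naming mTOR.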